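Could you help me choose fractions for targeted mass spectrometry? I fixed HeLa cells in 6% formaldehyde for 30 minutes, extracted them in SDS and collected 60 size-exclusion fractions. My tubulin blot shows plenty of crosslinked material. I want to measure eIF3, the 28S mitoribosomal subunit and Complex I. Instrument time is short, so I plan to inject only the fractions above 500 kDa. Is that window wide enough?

Include the late, monomer-sized fractions, because that is where I would expect the 28S proteins and most of Complex I. SDS releases unlinked subunits, and even heavy fixation can leave complexes in or facing the mitochondrial matrix unsecured while preserving eIF3. Tubulin vouches only for the cytosol. Before choosing a window, blot across the fractions for a subunit of each target and compare with a native separation. Trust assembled size only where crosslinking demonstrably held, and otherwise use native fractions. Evidence for this matrix pattern is narrow, so let your blots decide.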